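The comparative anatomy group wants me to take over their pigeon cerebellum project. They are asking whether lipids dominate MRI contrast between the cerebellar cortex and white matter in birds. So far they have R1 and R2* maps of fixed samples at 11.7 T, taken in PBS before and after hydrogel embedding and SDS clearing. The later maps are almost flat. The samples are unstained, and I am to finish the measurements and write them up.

Flat maps could reflect added water as well as missing lipid. SDS-cleared tissue can reach about triple its starting volume, and it stays expanded in PBS, so a real non-lipid difference might be too dilute to see. I'll segment both existing datasets to find out how much each tissue grew.

What the project lacks is a scan at the original size. I'll keep the samples in 47.5% 2,2′-thiodiethanol (TDE) until volumes and rates level off, check cortex and white matter against their initial volumes, and image them before anyone stains them. Taking C as white matter minus cortex, I'll tabulate 1 − C(after)/C(baseline) for each rate in each medium.

Some contrast may come back. The basis for expecting that is slim and comes from aged human tissue, so I have to find out whether pigeons behave similarly. TDE also adds proton signal and changes relaxation, which means including a reference vial and inspecting the decay curves. I'll request iron and lipid stains on neighbouring tissue, and avoid calling either result a pure lipid share.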